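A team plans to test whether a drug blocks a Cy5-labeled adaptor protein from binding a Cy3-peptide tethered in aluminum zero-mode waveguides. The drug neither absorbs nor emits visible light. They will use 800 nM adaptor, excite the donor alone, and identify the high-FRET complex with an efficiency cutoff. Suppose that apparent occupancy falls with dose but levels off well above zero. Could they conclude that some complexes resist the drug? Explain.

Model answer: Optical interference from the drug can be dismissed, since it is colourless and nonfluorescent. The weaker assumption is that the vessel takes no part in the experiment. Solids retain dissolved molecules through numerous small interactions, and retained material can give a signal that is credited to something else. In chromatography, an acidic peptide can remain in the instrument, probably on its surfaces, and be counted with the next sample.

Here the adaptor may remain on the waveguide and be counted as bound to peptide. For an RNA-binding protein, such sticking increases acceptor signal under donor-only excitation while leaving the donor unaltered. If the adaptor also sticks, a drug that blocked every true complex could still leave a floor of false events. Resistance is therefore not established. The team should test this possibility with a nonbinding peptide and 800 nM labeled adaptor, looking for rises confined to the acceptor.

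They should then count only frames in which the donor also falls. After correcting background and bleed-through and excluding donor blinks and bleaching, they should calculate A × (D − D0)², where A is acceptor intensity, D is donor intensity and D0 is that molecule's median unbound donor level. One threshold is set per trace, in the gap between baseline and anticorrelated events. Residual binding is credible only if it persists under this score while the nonbinding peptide gives virtually none.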